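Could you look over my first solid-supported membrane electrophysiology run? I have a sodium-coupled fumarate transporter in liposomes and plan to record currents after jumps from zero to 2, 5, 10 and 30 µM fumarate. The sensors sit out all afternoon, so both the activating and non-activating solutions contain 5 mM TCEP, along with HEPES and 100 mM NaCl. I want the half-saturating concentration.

Change the reductant first, or your currents may barely exceed those of empty liposomes. TCEP has three carboxylates and, although bulkier than fumarate, can inhibit a dicarboxylate transporter. Any millimolar ingredient carrying the substrate's binding groups is suspect until tested.

Make both solutions without reductant, or with 5 mM β-mercaptoethanol if needed. This effect is known from just one transporter, so check yours: repeat one fumarate jump with 0, 0.5 and 5 mM TCEP in both solutions, matching pH and salts. Keep TCEP only at a level that preserves the peak current.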